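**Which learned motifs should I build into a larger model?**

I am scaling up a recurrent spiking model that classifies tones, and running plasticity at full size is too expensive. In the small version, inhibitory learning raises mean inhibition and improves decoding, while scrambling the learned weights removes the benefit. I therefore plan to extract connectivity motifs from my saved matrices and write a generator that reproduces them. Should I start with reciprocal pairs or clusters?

**Accepted answer**

You may need neither. Scrambling separates each cell's inhibition from the drive it was adjusted to offset. That can wreck decoding even when stronger inhibition alone would have delivered the benefit.

Before writing the generator, build a small untrained network at your final balance. Define g as mean inhibitory over mean excitatory charge per spike. For conductance synapses, estimate each as mean peak conductance × decay time × distance between resting and reversal potentials. Sample your original weight distribution, since sampling the learned one recreates the scramble, and multiply inhibition by g_trained/g_initial.

Play the same tones with learning disabled. Check rates, spike irregularity, correlations and leading principal components against the trained model, adjusting g if they disagree. Then train fresh decoders and calculate (trained − matched)/(trained − initial) on held-out accuracy over several seeds.

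If little gain remains unexplained, scale up with random weights and recheck the dynamics at full size. If a clear gap persists, motifs become worth investigating. Use your intended task for this decision, because harder discriminations or tone sequences may depend more on structure.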